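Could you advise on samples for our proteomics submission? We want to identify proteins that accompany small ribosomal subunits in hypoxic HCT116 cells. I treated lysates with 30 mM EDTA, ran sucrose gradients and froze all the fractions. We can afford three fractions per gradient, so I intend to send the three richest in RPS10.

Your list of subunit partners would probably be a list of ordinary soluble proteins. That EDTA dose appears to strip practically all RPS10 from human small subunits, leaving it near the top of the gradient.

Extract RNA from an aliquot of every fraction, and submit the three with abundant intact 18S and minimal 28S. Judge large-subunit contamination by 28S too, because some RPLP0 also detaches. Evidence across cell lines is lacking, so compare a top-to-bottom RPS10 blot with your 18S profile before trusting that antibody here.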